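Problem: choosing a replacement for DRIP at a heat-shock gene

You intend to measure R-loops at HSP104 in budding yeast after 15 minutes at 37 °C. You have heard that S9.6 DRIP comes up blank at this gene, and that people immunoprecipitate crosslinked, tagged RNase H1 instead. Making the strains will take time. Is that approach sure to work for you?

Answer: For detecting an induced signal, yes. With this gene and treatment, RNase H1 immunoprecipitation (R-ChIP) shows enrichment, while DRIP stays flat despite a working positive control. That the enrichment represents hybrids is likely but short of certain, as surplus enzyme might become fixed to any intensely transcribed region.

Possible causes: The hybrids could be falling apart during DRIP, or be too small or too few for it to pick up.

Remedy:

1. Prepare strains with tet-off FLAG-tagged RNase H1, a tagged version unable to bind hybrids, and empty vector. Do not skip the mutant, because empty vector says nothing about stray crosslinking of the enzyme.
2. Remove doxycycline for 16 hours, then collect heated and unshifted cells from each strain.
3. Crosslink in 1% formaldehyde for 10 minutes at culture temperature, quench, lyse and shear.
4. Pull down with anti-FLAG agarose, purify the DNA and measure percent input at HSP104.

A different gene or heating time would call for running both assays first. For your conditions, make the strains, and attribute the rise to hybrids if it outstrips both controls.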